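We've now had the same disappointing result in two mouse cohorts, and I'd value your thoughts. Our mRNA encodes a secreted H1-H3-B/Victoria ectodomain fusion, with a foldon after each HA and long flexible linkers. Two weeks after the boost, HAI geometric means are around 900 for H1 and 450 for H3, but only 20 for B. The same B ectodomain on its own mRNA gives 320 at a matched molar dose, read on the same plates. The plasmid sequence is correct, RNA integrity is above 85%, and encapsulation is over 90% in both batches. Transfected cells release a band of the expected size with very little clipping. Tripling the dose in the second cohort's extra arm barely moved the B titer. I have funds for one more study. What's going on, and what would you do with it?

The likeliest cause is antigen order. B/Victoria HA can give poor titers behind another antigen, despite flanking foldons and long linkers. It may need a free N terminus to fold, though that is unproven. A full-length band doesn't establish folding, and the flat dose response argues against insufficient antigen. Immune competition is the runner-up.

Rebuild as B-H3-H1, with B directly after the signal peptide, keeping your foldons and linkers. Confirm full-length secretion, and compare both fusions and B-only supernatants using a conformation-sensitive B antibody, normalized for expression. Then use about eight mice per group at matched molar doses:

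1. Test the B-first fusion.
2. Repeat the original fusion.
3. Repeat B alone as your benchmark.
4. As a fallback, co-encapsulate three separate HA mRNAs, or an H1-H3 fusion with separate B mRNA.

Measure HAI against all three strains, since reordering can affect the others. Recovery in group 1 implicates order. If B trails the benchmark even in group 4, suspect competition and raise its share two- to threefold.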